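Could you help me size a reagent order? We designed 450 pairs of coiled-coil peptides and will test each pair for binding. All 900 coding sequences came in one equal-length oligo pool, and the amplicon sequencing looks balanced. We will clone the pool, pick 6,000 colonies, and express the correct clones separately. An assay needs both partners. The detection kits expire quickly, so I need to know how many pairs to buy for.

Hold the order until you have sequenced the plated library. Your assay count depends on clone recovery, and balanced amplicons can become very uneven during cloning. If only half the peptides are recovered, and losses are independent, only about a quarter of the pairs will be testable. Half is a cautious allowance with little evidence behind it, so measure your own pool.

1. Obtain far more than 6,000 independent transformants, using a short outgrowth.

2. Reserve plates for picking. Harvest many times 6,000 colonies from the rest and sequence their plasmids with minimal PCR to get each design's frequency, p.

3. From a few dozen individual clones, estimate the pure, readable fraction u and the perfect fraction q.

4. Compute each peptide's recovery chance as 1 − (1 − u·p·q)^6000, assigning zero to undetected ones. Multiply the partners' chances and sum over the 450 pairs to approximate your assay count.

5. If that is too few, remake the scarce partners in a smaller pool, because more picking will find few of them.

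Check the forecast against your first picking batch, then order.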